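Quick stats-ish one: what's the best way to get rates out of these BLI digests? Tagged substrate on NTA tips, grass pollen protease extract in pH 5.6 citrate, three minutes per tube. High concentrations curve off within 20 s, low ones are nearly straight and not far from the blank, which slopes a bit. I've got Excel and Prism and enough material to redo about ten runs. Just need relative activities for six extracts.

Use blank-subtracted initial slopes, read against a dilution curve of one extract.

- In Excel, divide each trace by its loading height and subtract the blank.
- Fit the first 10 to 20% of the drop, skipping the dipping jump. For curved traces, use Prism's one phase decay and take K times Span as the initial slope.
- Keep concentrations where slope is proportional to dose and at least three times the blank. Report slope per µg of protein relative to your reference extract.

Spend the ten runs on six extracts at an intermediate concentration, two blanks and two more reference dilutions. Citrate at pH 5.6 loosens His-tag binding and probably explains the sloping blank. If you have a 4 µL drop holder, wash in a tube, then do a 30 second final wash and the digest in drops, where leaching can nearly stop, probably through rebinding. Citrate chelates nickel and may defeat this, so run one blank that way first. MES would also help, but only switch buffer or vessel if all the runs you compare, including blanks, use it.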